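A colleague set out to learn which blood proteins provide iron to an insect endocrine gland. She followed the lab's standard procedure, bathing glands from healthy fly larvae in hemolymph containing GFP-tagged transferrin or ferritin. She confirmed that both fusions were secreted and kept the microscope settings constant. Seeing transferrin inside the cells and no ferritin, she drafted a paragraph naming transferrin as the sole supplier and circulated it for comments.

What stands out is that her positive control carries about one iron atom, while her test protein can carry 4,500. Tagged ferritin cages probably contain only a few GFP subunits. Dividing tag number by iron load puts them roughly a thousandfold below transferrin, so a substantial supply could go unseen. Alternatively, GFP could cover a receptor contact. Neither possibility has been demonstrated, but her images cannot exclude ferritin.

The most valuable revision is to use glands that need iron and can still process incoming vesicles. Knocking down AGBE in the prothoracic gland provides this. Such glands accumulate heme precursors that appear red under ultraviolet light, and they express high levels of Alas.

She should rear donors on iron-enriched and iron-chelated diets, then add their hemolymph to recipient brain-ring gland complexes in Schneider's medium. One to two days is a sensible starting point, since the tissue changes shape by the fourth. Medium alone sets the baseline, and co-cultured fat body shows when rescue becomes measurable. Delivery means that both redness and Alas decrease, with quantitative PCR revealing modest changes.

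Next she must eliminate rival sources. One group should get ferric ammonium citrate, and another should get hemolymph from transferrin-1 knockdown animals, whose fat bodies must be shown to no longer rescue. Evi5-deficient glands should stay starved in culture because their trafficking is faulty. They can fill with tagged transferrin regardless, which is another reason to distrust brightness.

Finally, she should inject deficient second instars with buffer, free iron, empty ferritin, heat-denatured loaded ferritin or intact loaded horse spleen ferritin, expecting the last to restore developmental timing best.

If rescue depends on the donors' dietary iron, continues without transferrin, and is not duplicated by the iron salt, she can call ferritin a likely source. She should acknowledge that other carriers or indirect effects of injection could contribute, and that internalization by healthy glands is still unshown.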